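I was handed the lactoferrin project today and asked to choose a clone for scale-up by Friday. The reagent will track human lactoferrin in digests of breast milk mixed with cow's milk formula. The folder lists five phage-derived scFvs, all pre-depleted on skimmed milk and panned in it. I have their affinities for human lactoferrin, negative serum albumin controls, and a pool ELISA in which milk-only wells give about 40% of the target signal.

My instinct is to pick the tightest binder, but cow's milk contains bovine lactoferrin. Depletion doesn't guarantee that clones recognising it are gone, and that background makes me uneasy. Albumin is unrelated, so it can't answer this. I could end up counting formula protein as human.

I'll titrate all five against purified bovine and human lactoferrin, using one orientation and fitting model, with an unselected scFv alongside. Then I'll rank by Kd(bovine)/Kd(human), rejecting ratios near one. If none discriminates, I'll postpone scale-up, change blocker, counter-select with bovine lactoferrin and measure again.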